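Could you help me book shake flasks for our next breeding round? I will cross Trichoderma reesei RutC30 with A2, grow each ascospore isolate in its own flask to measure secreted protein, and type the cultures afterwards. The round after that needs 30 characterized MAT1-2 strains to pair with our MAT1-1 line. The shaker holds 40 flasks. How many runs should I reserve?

Most people would double 30 and book two runs for 60 isolates. Expect only about 15 MAT1-2 strains from that, because this cross yields roughly one quarter MAT1-2 even when every germinating spore is picked. The type is enriched among strong secretors, but remains a minority even in the top third.

Divide your target by the unselected fraction: 30/0.25 = 120 viable isolates on average. About 155 gives 95% assurance if that fraction holds in your batch. Reserve four runs and fill all 160 places.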